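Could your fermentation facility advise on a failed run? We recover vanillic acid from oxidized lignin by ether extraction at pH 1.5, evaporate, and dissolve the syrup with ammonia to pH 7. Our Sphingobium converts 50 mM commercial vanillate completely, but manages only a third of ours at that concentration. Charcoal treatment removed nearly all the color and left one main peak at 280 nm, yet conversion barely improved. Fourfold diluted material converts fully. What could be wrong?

The likeliest problem is colorless acids carried through the extraction. Lignin oxidation produces formic, acetic and small dicarboxylic acids, which partly enter ether at pH 1.5, largely escape charcoal and barely register at 280 nm. Neutralizing them can leave several ammonium ions per vanillate, so both acid and salt could inhibit until diluted.

Check that ratio first, by ammonium assay or from your ammonia consumption, since vanillic acid needs about one equivalent to reach pH 7. Then run an organic acid column with RI or 210 nm detection. Spike commercial vanillate with the acids you find and, separately, with matching ammonium as sulfate to see which reproduces the stall.

For your existing material, the fix for both is crystallization. Acidify a concentrated solution to pH 2, chill, filter, wash with ice-cold water and recrystallize from hot water. Neutralize exactly as you do the commercial material.

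For new batches, try extracting with ethyl acetate near pH 5.5, where stronger acids should stay behind. Back-extract repeatedly into plain water, concentrate and neutralize, aiming for a ratio near one. Vanillic acid is mostly ionized at that pH, so check recovery on a small portion first.

A second possibility is pH drift as those salts are metabolized. Measure the stalled culture, and use pH control if it has moved. Less likely are ether peroxides, or vanillin or acetovanillone hiding under your main peak. Test the ether with peroxide strips before evaporating any more, as peroxides are also an explosion hazard, and replace it if positive. Compare the peak's full UV spectrum with the standard, and remove those phenolics with an ethyl acetate wash at pH 7.

Meanwhile, feed 10 to 12 mM portions as each is consumed, although ammonium and other persistent inhibitors may still accumulate.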